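In one chloraminated city water system cultured for nontuberculous mycobacteria (NTM), first draws (unflushed water) from the cold taps with the highest colony counts yield few confirmed NTM. MALDI-TOF mass spectrometry confirms under a tenth of tested isolates. This happens with 0.04% cetylpyridinium chloride (CPC) decontamination for 30 minutes, followed by antibiotic-free Middlebrook 7H11 agar at 35°C. Counting every colony can therefore overstate confirmed NTM tenfold or more and change how buildings rank. Buildings with far lower counts yield mostly NTM, even in first draws.

The likely explanation is that abundant other microbes survive CPC and dominate the problem plates. However, most unconfirmed colonies have no database match, so they could instead be mycobacteria that MALDI-TOF misses.

High NTM qPCR results do not validate colonies, since the problem taps also have the most NTM DNA. Heterotrophic plate counts, which measure general bacterial load, are not an established predictor, so don't let them decide which samples you check.

River and well water also yield colonies without confirmed NTM, even at low counts. The problem is weaker in biofilter effluent and after flushing, although a flushed tap can still give mostly unconfirmed colonies. Whether it extends to other water systems, hot water, biofilms or other culture methods isn't established, so check those too.

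Start by acid-fast staining, which marks mycobacteria and a few relatives. Stain about 20 random colonies each from first-draw and flushed plates, alongside a known NTM control. If nearly all are acid-fast, identify a few as below, and keep the count if they are NTM. Otherwise, adjust it:

1. Pick at least 10% of each sample's colonies, choosing randomly so they represent the plate.
2. Identify them by MALDI-TOF with bead extraction and a mycobacterial library, accepting Bruker Biotyper scores of at least 1.6.
3. Stain unmatched isolates. If they are acid-fast, sequence hsp65 or rpoB to identify them.
4. Calculate adjusted count = colony count × (NTM isolates ÷ isolates analyzed), using each sample's own fraction. Report both counts, plus how many picks stayed unidentified or failed to regrow.

Adjustment by MALDI-TOF alone sharply lowers the problem counts, but it estimates only recovered, identifiable NTM. A low result therefore does not show that NTM are scarce in the water. If many colonies are not acid-fast, first try an antibiotic-containing medium in parallel, checking its NTM recovery.

Pure NTM cultures in sterile water need no colony check. For environmental cultures, use raw counts where identification already shows that nearly all colonies from that sampling point and flush stage are NTM. Everywhere else, stain before trusting the count.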